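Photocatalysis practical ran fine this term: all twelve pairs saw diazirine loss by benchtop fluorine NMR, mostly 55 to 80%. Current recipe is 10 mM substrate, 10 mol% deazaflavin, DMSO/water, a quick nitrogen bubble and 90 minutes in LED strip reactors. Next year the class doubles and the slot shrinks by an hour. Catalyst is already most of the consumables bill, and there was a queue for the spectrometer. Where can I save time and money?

I'd halve the reaction volume and aim for 30 minutes of light, which would keep the catalyst bill flat and recover your hour. Test it first, because an endpoint at 90 minutes doesn't tell you when the reaction stopped.

1. Run a time course in a class reactor, sampling at 5, 10, 20, 30 and 90 minutes for NMR and UV-vis. If conversion levels off early, simply stop there. If it's still climbing and the catalyst band survives, move the samples closer or add LED strips, with a fan.

2. Try cutting the DMSO alongside. Illuminated deazaflavin converts it to dimethyl sulfone and decomposes faster as a result, so your 10 mol% may be compensating for catalyst loss. Use PBS with only the DMSO from stocks, about 2%, checking that everything dissolves. At 10 mM you may need a water-soluble diazirine or acetonitrile/water. The saving is hard to predict, but if the band lasts longer, try 5 and 2.5 mol%. Include an unpurged sample, and drop the nitrogen only if it does as well, since oxygen quenches the catalyst and can degrade it.

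3. Make only what the spectrometer needs, about 0.6 mL, and irradiate in the NMR tube. At your current loading, 24 pairs need about 15 µmol of catalyst altogether. Dispense a foil-wrapped master mix to eliminate weighing, and keep the substrate at 10 mM, since halving it takes four times the scans for the same signal-to-noise.

4. Record one starting spectrum and one dark control for the class, then one endpoint per pair. Sodium trifluoroacetate in the master mix gives everyone an internal standard. Use saved settings and identical fill heights to minimise shimming.

5. Stagger the samples by assigning different irradiation times and pooling a class kinetic curve. Even at three minutes each, 24 spectra take 72 minutes, so get the first one running early. If that won't fit, run foil-wrapped tubes afterwards and share the files, having checked that one reads the same the next day.

If the solvent swap disappoints, keep the present recipe at NMR-tube scale and work in fours. Around 40% conversion is still plenty to demonstrate the chemistry.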